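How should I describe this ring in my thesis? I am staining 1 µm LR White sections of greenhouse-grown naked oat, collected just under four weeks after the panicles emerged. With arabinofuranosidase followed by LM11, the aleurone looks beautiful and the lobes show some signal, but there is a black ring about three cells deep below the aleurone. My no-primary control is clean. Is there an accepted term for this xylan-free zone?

Calling it xylan-free would report an absence in walls that very likely contain xylan. At this stage those layers barely respond to arabinofuranosidase, whereas NaOH makes them label strongly. Your clean control cannot detect a false negative.

Cut three consecutive sections, put them in 2 M urea for half an hour and wash well. Give one buffer, one your enzyme and one NaOH. Try 0.1 M for 30–60 minutes at room temperature, adjusting until harsher treatment adds no signal and the tissue still holds. Neutralize with PBS washes, block for half an hour in 1% BSA in PBS, and leave LM11 on for at least an hour on the bench and overnight at 4 °C.

Now inspect the ring without changing the camera settings. If it fills in, and that signal disappears both with xylanase and with antibody preabsorbed on wheat arabinoxylan, write "masked xylan" and use the NaOH image as your map. Acetylation is the probable explanation, but this rests on qualitative imaging, and alkali alters walls in other ways too.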